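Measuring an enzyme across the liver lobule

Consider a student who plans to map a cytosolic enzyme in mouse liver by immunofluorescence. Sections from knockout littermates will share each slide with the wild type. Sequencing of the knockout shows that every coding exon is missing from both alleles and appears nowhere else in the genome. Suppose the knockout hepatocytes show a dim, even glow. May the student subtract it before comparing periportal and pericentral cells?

The subtraction is sound. Dim staining in a mouse knockout needs investigation when the edit only removes the start codon or shifts the frame just after it, because a surviving mRNA can still yield some protein. These animals have verifiably lost the entire coding region, so nothing remains from which the enzyme could be translated. Their glow is background. The student should image both genotypes with identical settings within the linear range, subtract the knockout mean for each zone from the corresponding wild-type mean, and compare the corrected zones as planned.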